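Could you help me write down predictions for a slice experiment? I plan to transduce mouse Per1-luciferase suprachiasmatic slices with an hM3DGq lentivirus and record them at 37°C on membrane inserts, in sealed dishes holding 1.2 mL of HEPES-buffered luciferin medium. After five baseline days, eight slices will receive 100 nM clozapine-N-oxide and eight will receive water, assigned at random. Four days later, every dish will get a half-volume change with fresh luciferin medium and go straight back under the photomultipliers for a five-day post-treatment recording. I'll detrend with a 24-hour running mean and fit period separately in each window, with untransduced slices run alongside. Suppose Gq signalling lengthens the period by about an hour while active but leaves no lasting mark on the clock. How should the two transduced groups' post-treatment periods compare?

I first need to know whether Gq signalling actually stops before the last window. The half-volume change replaces 0.6 mL of the 1.2 mL, which takes CNO from 100 nM to about 50 nM. Drug held in the tissue or wet insert hardly matters beside the amount left in the medium. The receptor responds half-maximally at very roughly 10 to 20 nM, depending on expression, so 50 nM is still an effective dose.

Could the stimulus fade by itself? A sealed dish has no clearance, CNO is fairly stable in solution, and one tiny slice has little metabolic capacity. Any conversion to clozapine would yield a more potent agonist. Four days of exposure may desensitise some receptors, but the loss would need to be nearly complete to imitate washout, and I would not expect that with an overexpressed receptor.

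The remaining ingredients and steps worry me less. Water, HEPES, luciferin and the insert are common to both groups. Unsealing, cooling and fresh medium can shift phase or boost brightness, but should not create a sustained period difference, particularly if I omit the first cycle and the running mean's edges. Untransduced slices given CNO will test off-target effects, but cannot reveal carryover because they lack the receptor.

So I predict that the CNO group will still run slower than the water group in the post-treatment window, probably by much of the original hour. That would look like lasting reprogramming even though the effect is fully reversible. To test recovery, I would rinse the inserts through several changes of warm, drug-free medium and move them to new dishes, treating the water group identically and keeping some slices in CNO for comparison. Applying the final medium to naive transduced slices would check for residual activity. After a real washout, the two groups' periods should converge.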